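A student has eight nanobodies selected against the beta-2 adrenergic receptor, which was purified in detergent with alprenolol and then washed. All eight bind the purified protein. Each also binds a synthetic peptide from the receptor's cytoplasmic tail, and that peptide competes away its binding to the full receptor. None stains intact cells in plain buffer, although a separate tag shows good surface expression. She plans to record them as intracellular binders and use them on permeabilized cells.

A negative stain on intact, ligand-free cells cannot by itself show which face of a receptor a nanobody binds.

Question 1. When does such a stain mislead?

It misleads when an extracellular binder needs a drug in the pocket, often the drug used in purification and later washed out. Clones with unknown epitopes should therefore be stained with vehicle, the purification ligand, and several other ligands before anyone assigns them.

Question 2. Does that concern apply to these eight?

It does not, because their epitopes are already located. Each binds the isolated cytoplasmic tail, which has no drug pocket, and the competition shows that this site accounts for binding to the whole receptor. The plasma membrane hides the tail on intact cells, and adding alprenolol cannot expose it.

Question 3. What should she do next?

She should record the clones as intracellular and proceed without a ligand panel. She can fix, permeabilize, and stain as usual, with receptor-negative cells alongside to check specificity.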